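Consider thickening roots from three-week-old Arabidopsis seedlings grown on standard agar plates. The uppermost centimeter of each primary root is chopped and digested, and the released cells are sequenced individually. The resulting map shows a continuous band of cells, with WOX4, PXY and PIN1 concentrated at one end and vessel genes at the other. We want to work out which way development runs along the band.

Each cell supplies one snapshot, so similarity gives order, while direction requires a known identity. Markers supply that identity only if no other sampled cell type mimics them. In peeled wood, initials are mostly lost and rays carry these same transcripts, so endpoints must first be identified from microdissected references.

Normally grown Arabidopsis lacks rays, which removes that rival explanation. It follows that we can set time zero at the WOX4/PXY/PIN1 peak as usual. Because results vary among laboratories, confirm that meristem gene sets decline and wall gene sets increase along your band.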